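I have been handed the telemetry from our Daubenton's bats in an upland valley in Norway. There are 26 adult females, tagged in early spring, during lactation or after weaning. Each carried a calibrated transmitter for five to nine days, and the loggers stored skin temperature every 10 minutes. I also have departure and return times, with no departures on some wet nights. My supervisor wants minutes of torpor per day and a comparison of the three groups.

Most people would start by taking the reading just before emergence as normal and scoring torpor a few degrees below it. But at a cool site, a bat can leave without ever registering warm skin. Switching to the mode would not protect me, since a bat that stays cold for days has its mode within torpor. Either anchor pulls the cutoff down and hides torpor. My spring and post-weaning females would probably lose the most, distorting the very comparison I need.

An upper percentile will pick up warm readings whenever they happened, so this is my plan.

1. I will pool each female's valid readings over her whole tracking period, since one day may hold no warm spell.
2. Her cutoff will be her 80th percentile minus 3°C, so 34.5°C would give 31.5°C.
3. I will draw both lines on every trace and compare cutoffs among groups. This check matters most, because the percentile is warm only if more than about a fifth of her readings are. A cutoff in the twenties, or a long cold stretch counted as normal, means it has failed.
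4. Two or more consecutive readings below the cutoff will make a bout.
5. A day will run from final return to next emergence, or midnight to midnight when she stays in. I will drop days missing over 60 minutes.
6. I will total each day's bout minutes and note its minimum skin temperature, which needs no cutoff.

Females that fail the check stay in, with durations labeled as lower bounds. I will rerun with a higher percentile, with other margins and without them, then see whether the minima support the same group differences. These precautions are untested, and no percentile can fix a trace that is never warm.

The rule itself lacks physiological validation, and skin can differ from core by up to 6°C. A firmer threshold would take simultaneous core temperature or metabolic measurements.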